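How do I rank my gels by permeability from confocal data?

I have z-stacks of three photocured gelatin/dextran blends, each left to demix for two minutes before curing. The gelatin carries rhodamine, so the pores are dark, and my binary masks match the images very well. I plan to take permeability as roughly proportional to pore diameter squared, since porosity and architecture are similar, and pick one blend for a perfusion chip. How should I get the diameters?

Most people would run a distance transform on those masks, but look inside the pores first. Coarsening can trap gelatin droplets there, and although correctly segmented, they count as walls. One central speck can halve a diameter, quartering your estimate. If only one blend has droplets, your ranking could flip.

Label the gelatin's connected components in 3D, reassign islands completely surrounded by pore to pore space in a copied mask, and recompute. This correction is largely untested, so check it against manual wall-to-wall widths that ignore droplets. Use manual values wherever droplets merge with walls.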